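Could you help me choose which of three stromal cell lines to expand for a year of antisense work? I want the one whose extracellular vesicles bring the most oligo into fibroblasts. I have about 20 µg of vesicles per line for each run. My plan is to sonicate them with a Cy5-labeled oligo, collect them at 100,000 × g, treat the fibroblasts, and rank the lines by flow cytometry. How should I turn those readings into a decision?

Drop the spin after sonication, and dose the fibroblasts with each complete loading mixture. Re-pelleting such small preps can cost almost all their oligo signal, so your ranking could reflect pellet recovery more than delivery. Keep vesicle mass and oligo input equal across lines, and include vesicle-free wells at the same final oligo concentration, calculated as input divided by well volume. Rank the lines by fluorescence with vesicles minus fluorescence with oligo alone. The loss has been documented only narrowly, so you can test it by comparing spun and unspun samples on capture beads. Restore the spin only if recovery holds up.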